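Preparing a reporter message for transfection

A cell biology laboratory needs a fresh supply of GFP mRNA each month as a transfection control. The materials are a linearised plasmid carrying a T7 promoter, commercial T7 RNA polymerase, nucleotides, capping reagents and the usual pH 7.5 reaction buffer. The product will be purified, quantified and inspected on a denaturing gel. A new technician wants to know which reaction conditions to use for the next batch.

The standard reaction is appropriate. The choice of pH needs a second look when evaluating polymerases mined from phage genomes, because some relatives of T7 and SP6 give around two- to sixfold higher short-aptamer fluorescence at pH 6.5 than at 7.5. Such candidates are screened at both values.

This preparation uses T7 itself, and no new enzyme is being judged. At pH 7.5, T7 gives high yields of mostly intact GFP transcript, so the behaviour of its relatives calls for no change. Assemble the reaction in the usual buffer, purify the mRNA and run the customary gel.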